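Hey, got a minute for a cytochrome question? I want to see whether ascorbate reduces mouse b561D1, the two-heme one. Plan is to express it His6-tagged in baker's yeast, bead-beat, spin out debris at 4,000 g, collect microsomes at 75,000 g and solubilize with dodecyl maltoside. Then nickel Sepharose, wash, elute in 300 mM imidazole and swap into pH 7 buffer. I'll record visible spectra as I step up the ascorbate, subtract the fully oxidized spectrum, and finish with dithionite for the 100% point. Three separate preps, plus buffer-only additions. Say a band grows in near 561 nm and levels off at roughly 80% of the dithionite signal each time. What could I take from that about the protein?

Let's start with what 561 nm sees, which is reduced b-type heme, whoever owns it. Ascorbate itself doesn't absorb there, and our buffer additions cover dilution and drift.

Could we be watching yeast cytochromes? Our 4,000 g spin leaves some mitochondrial membrane, so we start with cytochrome bc1 as well as microsomal b5. But neither is tagged, so the nickel step should remove most of both. They also respond differently: ascorbate reduces their b hemes poorly, b5 peaks nearer 556 nm, and c1 appears near 553 nm. If b561D1 were absent or inert, we'd expect little ascorbate-driven signal at 561 nm, with most of any b-heme band waiting for dithionite. To give our result, contaminants would have to dominate the purified heme and be unusually easy to reduce. That's unlikely, though traces could shift the percentage a little.

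So we can take it that solubilized b561D1 contains b-type heme that ascorbate reduces, to about 80% of the dithionite signal. If both hemes are loaded and absorb similarly, one alone would give about 50%, so both probably participate. The remainder could be incompletely reduced lower-potential heme or some damaged protein. We haven't yet shown transmembrane electron transfer or that ascorbate is the physiological donor.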